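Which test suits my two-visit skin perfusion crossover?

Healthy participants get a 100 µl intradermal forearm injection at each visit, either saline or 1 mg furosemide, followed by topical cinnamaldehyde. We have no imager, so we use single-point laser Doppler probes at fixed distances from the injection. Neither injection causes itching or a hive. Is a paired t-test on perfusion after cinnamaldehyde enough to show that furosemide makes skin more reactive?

That test can show that the visits differ, but furosemide could produce the difference with no cinnamaldehyde at all. Comfortable, hive-free skin can still have raised blood flow. On an imager, your saline volume would be expected to flare over roughly 3 cm², and your drug dose over about twice that. A probe could therefore sit inside the injection's flare at one visit and outside it at the next.

Add an injected but unchallenged site at each visit, well away from the challenged one. Keep volumes, probe distances and timing identical. Record before injecting, through the first ten minutes and throughout the challenge period.

Using changes from baseline, calculate each participant's furosemide-minus-saline difference at the challenged sites. Subtract the corresponding difference at the unchallenged sites, and run your test on what remains.

Be careful even then, because vascular responses need not add linearly and saline does not control for the alkaline formulation. The literature is inconsistent, and areas do not convert into probe readings, so pilot the injections alone to see what your probes detect.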